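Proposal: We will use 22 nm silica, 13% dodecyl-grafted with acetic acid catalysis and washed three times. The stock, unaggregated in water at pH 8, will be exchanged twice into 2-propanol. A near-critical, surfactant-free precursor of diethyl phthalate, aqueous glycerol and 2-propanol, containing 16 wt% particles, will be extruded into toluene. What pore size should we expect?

Review: Clumping is the usual fear with grafted particles, but your starting stock is unaggregated. More interesting is the change of solvent after an acid treatment, since surfaces can retain the influence of the last water they were in. Silica taken straight from three washes leaves water at about pH 3 and gives pores near 10 µm, roughly tenfold coarser than at pH 7–8, for reasons still unknown.

That outcome requires the final aqueous dispersion to be acidic. Yours is at pH 8, which already suits 13% dodecyl coverage in these liquids. Expect a sub-micrometer network. Transfer the stock as proposed, finish at 30–40 wt% solids, and extrude with no additional treatment.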